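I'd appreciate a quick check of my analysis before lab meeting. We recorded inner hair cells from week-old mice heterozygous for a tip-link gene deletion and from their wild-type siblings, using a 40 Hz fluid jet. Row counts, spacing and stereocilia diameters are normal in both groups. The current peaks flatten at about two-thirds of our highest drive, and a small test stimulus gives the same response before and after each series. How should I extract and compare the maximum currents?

Take the mean peak-to-peak current from the saturated cycles in each cell and use that as its maximum. Then compare genotypes at matched cochlear position and holding potential, accounting for cells from the same mouse. A plateau can mislead when bundles have additional, thickened or crowded rows, because they may split before all their channels are recruited. That is when an excitatory step between paired bursts is useful. Your bundles are normally built and saturate without losing responsiveness, so the recordings you already have will answer your question.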